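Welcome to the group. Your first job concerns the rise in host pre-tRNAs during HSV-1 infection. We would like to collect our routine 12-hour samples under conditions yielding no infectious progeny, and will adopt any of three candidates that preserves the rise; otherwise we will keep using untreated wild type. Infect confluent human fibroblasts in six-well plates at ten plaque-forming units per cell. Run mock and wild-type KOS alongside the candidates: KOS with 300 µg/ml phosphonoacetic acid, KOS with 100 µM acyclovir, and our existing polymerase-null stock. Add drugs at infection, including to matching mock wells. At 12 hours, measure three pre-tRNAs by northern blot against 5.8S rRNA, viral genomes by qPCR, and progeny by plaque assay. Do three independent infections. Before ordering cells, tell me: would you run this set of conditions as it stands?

The main reason to hesitate is that all three candidates block the same step. Phosphonoacetic acid, acyclovir and the polymerase deletion each prevent viral DNA synthesis, so if the rise needs replicated genomes or true late proteins, they will fail together. Nothing stated points to that dependence, however. Entry, tegument delivery and immediate early and early expression all continue, and ten plaque-forming units per cell should infect nearly every cell without spread. A packaging mutant would cover the other possibility, but obtaining one is hard to justify before testing the materials at hand, particularly when untreated wild type is an acceptable fallback.

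Nor are the candidates redundant for this purpose. The drugs may differ in leakiness and host effects, while the mutant avoids drugs but could carry rescued virus from its complementing line. Matching mocks will reveal drug effects on pre-tRNAs, and qPCR and plaque assays will reveal an incomplete block.

Host shutoff could undermine an mRNA loading control, but mature 5.8S rRNA is abundant and long lived, making it suitable over 12 hours. Confluence should keep basal polymerase III transcription low, which favors seeing an increase. A delayed rise could be missed at one time point, but it would be of no use for routine 12-hour samples anyway. Three independent infections, each with its own wild-type comparison, should show whether a substantial rise is retained.

The remaining difficulty is recognizing an absence of progeny. At this multiplicity, leftover KOS inoculum could produce plaques even when a drug has worked, causing a useful condition to be rejected. That can be handled cheaply without changing the comparison.

The set should be run as it stands, with a brief acid citrate wash of all wells after adsorption to inactivate residual inoculum before the appropriate medium is replaced. Confidence is high that this design will settle the choice, although whether any candidate preserves the rise remains open.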